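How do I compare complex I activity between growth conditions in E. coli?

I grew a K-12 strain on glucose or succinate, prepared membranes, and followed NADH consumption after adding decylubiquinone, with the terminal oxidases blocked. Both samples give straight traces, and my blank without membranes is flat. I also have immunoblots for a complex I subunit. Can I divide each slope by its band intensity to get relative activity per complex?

Those slopes include NDH2, a second NADH:quinone oxidoreductase in E. coli. Its contribution can vary between samples, and a membrane-free blank cannot reveal it.

Repeat the assay with 200 µM deamino-NADH, which complex I oxidizes but NDH2 essentially does not. Measure the baseline with enough piericidin A to inhibit complex I fully. Normalize only rates clearly above that baseline, because dividing background by a faint band manufactures apparent activity. Otherwise, report content separately. Keep this donor if you later purify the enzyme, since chromatography does not guarantee removal of NDH2.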